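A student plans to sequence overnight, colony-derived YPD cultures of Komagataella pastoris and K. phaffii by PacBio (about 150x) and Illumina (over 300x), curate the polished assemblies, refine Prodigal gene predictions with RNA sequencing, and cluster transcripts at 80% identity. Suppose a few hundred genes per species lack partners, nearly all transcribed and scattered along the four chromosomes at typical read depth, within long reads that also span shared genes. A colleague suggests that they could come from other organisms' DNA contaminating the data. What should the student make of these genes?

The student should treat them as real Komagataella genes that have no counterpart in the other species' transcripts at the 80% identity cutoff.

Contaminating DNA would normally assemble into separate contigs, at a depth reflecting the contaminant's abundance. These genes instead lie throughout all four chromosomes at ordinary depth. Most decisively, individual long reads join them to shared yeast genes, placing both on the same DNA molecule. Occasional chimeric reads could not produce consistent joins at hundreds of loci with about 150x coverage. Their transcription in colony-derived cultures agrees with this. They are therefore candidates for genes gained, lost or strongly diverged since the two species separated.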